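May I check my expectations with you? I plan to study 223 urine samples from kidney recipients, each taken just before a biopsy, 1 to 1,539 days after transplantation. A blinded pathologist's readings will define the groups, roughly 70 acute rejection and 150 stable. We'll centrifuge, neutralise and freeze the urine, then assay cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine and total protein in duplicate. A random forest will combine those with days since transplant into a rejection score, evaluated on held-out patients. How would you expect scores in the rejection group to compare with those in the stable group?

I'd expect clearly higher scores in the rejection group, with some overlap. Rejection drives interferon signalling, which raises urinary CXCL10, while injured graft cells release DNA and damaged tubules let more protein through. Creatinine helps to account for urine concentration.

I do wonder about your earliest samples, since surgery and reperfusion raise donor DNA in blood for roughly a week to ten days and could plausibly do so in urine too. A stable patient on day three might then look injured. But to erase or create the group difference, those samples would need to be numerous or heavily concentrated in one group. Your sampling spans more than four years, so that window probably holds only a small share. The forest also has days since transplant to work with, along with several markers besides DNA. At most I'd expect a few early samples to be misclassified.

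So your held-out patients should separate well, with stable grafts mostly scoring low, rejecting grafts mostly high, and mild rejection often falling between them.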